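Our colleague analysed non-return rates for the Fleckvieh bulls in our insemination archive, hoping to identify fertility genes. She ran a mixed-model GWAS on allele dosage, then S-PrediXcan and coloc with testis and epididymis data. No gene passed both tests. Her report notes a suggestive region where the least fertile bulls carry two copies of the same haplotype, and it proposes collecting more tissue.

Most people would start with additive statistics, as she did, since they match the dosage-based prediction models. But that haplotype suggests recessive action, and at an allele frequency of 20%, additive coding loses about two thirds of the chi-square signal. More tissue cannot restore that.

She should keep her models and change the GWAS input. Splicing may respond to every allele copy while fertility drops only with two, so recessive statistics and dosage weights can point to one haplotype.

Refit with genotypes coded 1/0/0 and 0/0/1, ordered from reference to alternate homozygote, requiring minor allele and tested homozygote frequencies above roughly 0.5%. Take each variant's more significant result and flip the 1/0/0 signs. Where peaks strengthen, give these statistics, without thresholding, to both S-PrediXcan and coloc.abf. Test introns and genes in each tissue, using about ±5 Mb around genome-wide significant peaks for colocalization.

The resulting gene P values are approximate. Require PP.H4 above 0.8 alongside Bonferroni significance, look for background inflation, and verify that conditioning on the best colocalized variant flattens the peak.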